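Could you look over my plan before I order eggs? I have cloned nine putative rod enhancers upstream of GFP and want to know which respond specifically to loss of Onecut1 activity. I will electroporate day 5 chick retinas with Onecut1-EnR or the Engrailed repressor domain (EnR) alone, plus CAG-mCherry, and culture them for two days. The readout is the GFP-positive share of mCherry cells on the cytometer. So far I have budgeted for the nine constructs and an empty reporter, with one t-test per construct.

Your most important addition is a bipolar-cell enhancer in the same GFP backbone. Onecut1-EnR can raise even such unrelated reporters roughly two- to fourfold over EnR, so your t-tests could pass elements with no specific response. The empty reporter shows leakiness but may be too silent to reveal this lift.

1. Confirm that the bipolar reference gives countable cells at harvest. Add other unrelated references if you can, avoiding anything Onecut1 specifically controls.
2. Include a rhodopsin promoter, which should rise, and a Onecut1-dependent Thrb enhancer, which should fall.
3. Give every reporter both effectors, using about four retinas per condition, and repeat the experiment independently.
4. Divide each reporter's mean percentage with Onecut1-EnR by its mean with EnR. Divide each candidate's fold change by the reference's to obtain S.
5. Fit a reporter-by-effector interaction to log percentages. Accept significantly increased candidates whose multiplicity-adjusted interval for S lies above 1 in both experiments.

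The background's size is poorly established, so rely on your measured value. Passing shows specificity but does not prove direct regulation.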